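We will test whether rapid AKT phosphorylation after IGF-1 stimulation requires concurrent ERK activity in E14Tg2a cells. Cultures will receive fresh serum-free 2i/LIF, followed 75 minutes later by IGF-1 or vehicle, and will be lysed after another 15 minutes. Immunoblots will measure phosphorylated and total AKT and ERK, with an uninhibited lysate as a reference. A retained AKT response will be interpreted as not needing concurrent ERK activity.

Stimulation and lysis both fall within 90 minutes of feeding, well inside the roughly four hours during which 2i leaves phospho-ERK undetectable. Its return after about eight hours undermines overnight assays, which call for 1 µM PD0325901 alone in serum/LIF, but this experiment finishes long before then. Suppression is not identical in every laboratory's hands, so we will confirm it on the planned ERK blot. We will proceed in 2i, compare phospho-AKT/total AKT between stimulated and vehicle samples, and interpret a retained increase as proposed.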